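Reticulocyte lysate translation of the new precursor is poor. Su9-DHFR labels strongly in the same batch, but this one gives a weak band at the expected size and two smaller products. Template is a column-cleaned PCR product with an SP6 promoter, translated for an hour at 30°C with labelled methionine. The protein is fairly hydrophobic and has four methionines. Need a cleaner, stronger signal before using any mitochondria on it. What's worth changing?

I'd change the template first. Su9-DHFR shows that the lysate and label are fine, and the likeliest cause of two smaller products is initiation at internal methionines because the first AUG is used poorly. Check whether their sizes match starts at the downstream methionines. Then remake the PCR product with a few extra bases ahead of the SP6 promoter, a good Kozak context, no upstream AUG, and some sequence after the stop codon. Add three or four methionines just before the stop too, provided the C terminus isn't a targeting signal. With only four, even decent translation can look faint.

The next suspect is incomplete or degraded RNA. Confirm that the PCR gives one clean band, make capped RNA separately with an RNase inhibitor, and check it on a gel. Try 0.25, 0.5 and 1 µg per 25 µl translation, heating the RNA to 65°C for three minutes and chilling it first. If your lysate allows, titrate added potassium over about 40 to 120 mM, which can improve start site selection.

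You may also be losing full-length protein to aggregation, especially if you boil the samples. Test this today by comparing boiling with 15 minutes at 37 to 45°C in sample buffer, and look for label in the wells and stacking gel. Try translating at 25°C as well, sampling at 20, 40 and 60 minutes. Small bands that grow as the full-length band fades indicate proteolysis, so stop earlier. The added methionines give another clue, as internally initiated products will brighten while prematurely terminated ones won't.

If the extra bands persist and match internal starts, change those methionines to leucine. If yield stays low, clone into the vector used for Su9-DHFR, or use a codon-optimised gene. Wheat germ extract is a last resort, since its products often import poorly.

Before importing, spin the lysate at 100,000 g for 15 minutes and confirm that the precursor stays soluble. Faint smaller bands are tolerable unless they run with the mature form.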